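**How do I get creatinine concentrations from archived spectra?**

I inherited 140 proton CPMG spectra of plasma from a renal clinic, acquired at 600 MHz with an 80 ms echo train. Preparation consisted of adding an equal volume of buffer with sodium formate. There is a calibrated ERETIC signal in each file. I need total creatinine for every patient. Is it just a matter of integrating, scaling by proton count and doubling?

**Best answer:** These spectra are produced by an echo train that filters out rapidly relaxing protein signals. Creatinine hopping on and off albumin loses some signal too, so your calculation gives only the visible concentration. The same hopping broadens its peak, which tells you how much went missing.

Run a well-shimmed, protein-free creatinine and formate standard with the original buffer, temperature and apodization. Doing this now is fine. Fit the full widths at half height of formate and one resolved creatinine line, there and in every patient's spectrum.

Suppose creatinine is 1.00 Hz wider in plasma than in the standard, while formate is 0.20 Hz wider. Formate does not bind, so its increase is shimming, leaving 0.80 Hz from binding. Now apply:

`Total = Visible × (0.567 × Broadening + 0.9984)`

A visible 200 µM becomes about 290 µM.

Work patient by patient, since binding varies. Skip any separate T₂ correction, which would count the loss twice. The coefficients come from one instrument, so check them with certified reference plasma and label your results as linewidth-corrected estimates.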